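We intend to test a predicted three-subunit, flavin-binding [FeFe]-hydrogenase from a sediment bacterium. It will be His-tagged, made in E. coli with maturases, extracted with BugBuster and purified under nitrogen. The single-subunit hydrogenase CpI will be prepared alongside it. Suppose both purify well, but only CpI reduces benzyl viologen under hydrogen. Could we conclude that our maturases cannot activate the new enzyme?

A gross air leak or a faulty assay would be the usual objection, but active CpI from the same run would answer that.

The difficulty is that you would infer a protein's state inside the cell from its state after extraction. Something that never worked and something spoiled on the way out can purify identically, and a hardier control cannot distinguish them. CpI is known to withstand BugBuster, whereas your complex is untested. You might therefore report failed maturation for an enzyme that was active until you opened the cells.

This is only a suspicion, but one four-subunit relative is nearly inactive when purified after lysis in another detergent cocktail, B-PER. Sonication with dithiothreitol (DTT) and flavin mononucleotide (FMN) gives it upwards of 40 times more activity, and which difference between the procedures matters remains open.

Before concluding anything, divide a pellet between BugBuster and sonication, with 1 mM DTT and 2 mM FMN in each. Pulse the sonicated half below 10 °C. Don't let oxygen put you off, since nitrogen-saturated buffers and an argon blanket are sufficient for that relative. Measure specific activity before and after purification. Activity in enzyme purified from the sonicated half would show that your maturases work, whereas activity in crude extract could come from E. coli's own hydrogenases.

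Also, CpI reportedly loses activity faster without fresh dithionite, and yours might too. Confirm that your resin tolerates it, then compare preparations with and without it before you blame maturation.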